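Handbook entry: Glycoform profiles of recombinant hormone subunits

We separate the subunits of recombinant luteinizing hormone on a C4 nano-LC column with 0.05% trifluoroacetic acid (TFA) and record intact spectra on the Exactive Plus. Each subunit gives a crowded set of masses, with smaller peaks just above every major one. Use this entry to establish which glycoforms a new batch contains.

The usual cleanup is in-source collision-induced dissociation, but even 100 V may leave TFA adducts (+113.993 Da) undiminished, posing as glycoforms.

1. Enable All Ion Fragmentation at its minimum, 10 eV. Collision-cell activation can cut adducts roughly tenfold.
2. If resolution allows, also replace all TFA with 0.05% difluoroacetic acid to nearly eliminate them. Halving or blending TFA leaves adducts.
3. Compare runs with each activation on and off, because evidence across instruments is thin. Satellites should shrink without increased sialic acid loss (291.095 Da).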